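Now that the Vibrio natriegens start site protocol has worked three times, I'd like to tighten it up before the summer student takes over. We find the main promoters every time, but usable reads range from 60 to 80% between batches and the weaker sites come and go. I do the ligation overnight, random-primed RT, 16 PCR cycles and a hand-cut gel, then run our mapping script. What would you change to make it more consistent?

I'd change the hand-cut gel first. Small shifts in the cut alter both adapter dimer carryover and which inserts you keep, so it could explain both symptoms. To check, run all three batches through the same script and compare insert lengths and why reads were lost. Varying dimer or short inserts implicate the gel, while varying rRNA points to depletion or enrichment. Also subsample to equal usable depth, because sites with only a handful of reads will come and go by chance.

Search the raw reads for 3' adapter too. Short inserts can survive a cut that should exclude them, then fail end-to-end alignment. If your script leaves adapter on, trim it without touching the 5' ends, keep inserts of about 15 bases or more, and remap to see whether the weak sites return. Count short and full-length inserts separately, since they can come from different sites and short ones may not reflect productive transcription.

If your library is well separated from the dimer, replace the gel with two bead cleanups, starting at about 0.9x and testing the ratio on spare material. If the sizes are close, use a Pippin if you have access to one. Otherwise, pool the indexed libraries and cut one lane between fixed markers, photographing before and after.

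Next I'd address the PCR. Run a qPCR on a little cDNA and choose a cycle number before the plateau, which may be nearer 12 to 14. Add an 8 to 10 base UMI to the 5' adapter if it lacks one, so you can tell weak sites from a few overamplified molecules. If duplication is high, more input RNA will help more than deeper sequencing.

Keep the overnight ligation and random priming, but fix the RNA input, primer amount, time and temperature. Make single-use aliquots of adapter and ATP, and mix thoroughly if the ligation contains PEG. Freeze the script version and calling rule too. A reasonable starting point is at least five unique molecules in two of three replicates, at comparable depth.

Before the handover, aliquot one large RNA prep as a reference and use it to compare the old and revised protocols. Have the student reproduce that result before touching real samples, then include an aliquot in every batch to separate sample problems from library problems.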